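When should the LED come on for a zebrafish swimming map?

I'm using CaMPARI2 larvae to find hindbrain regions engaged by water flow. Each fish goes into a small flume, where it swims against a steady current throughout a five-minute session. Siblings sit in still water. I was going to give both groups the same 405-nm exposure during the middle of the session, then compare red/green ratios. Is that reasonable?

Go ahead and illuminate during the flow. Waiting 500-750 ms after a stimulus matters for brief events such as escapes, where an early flash can arrive before CaMPARI2 is most convertible. Even there, labs report mixed results, so you would pilot the delay. Your fish swim for five minutes, which makes a subsecond lag irrelevant by mid-session. Keep the light dose equal, calculate each region's red/green ratio, R, and report log2(R / median still-water R). Just confirm that the larvae keep swimming with the LED on.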